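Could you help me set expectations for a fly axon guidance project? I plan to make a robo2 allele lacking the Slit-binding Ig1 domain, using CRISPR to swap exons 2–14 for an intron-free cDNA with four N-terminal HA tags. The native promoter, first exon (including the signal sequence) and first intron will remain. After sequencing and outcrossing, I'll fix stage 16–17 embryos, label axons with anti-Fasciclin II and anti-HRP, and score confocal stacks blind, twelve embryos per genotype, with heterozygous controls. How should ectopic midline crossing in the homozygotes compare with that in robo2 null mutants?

Fasciclin II staining reports whether normally ipsilateral bundles enter the midline, while anti-HRP shows the overall scaffold. Neither measures Slit binding directly. Robo2 needs Ig1 to respond to Slit, so deleting it should remove Robo2's contribution to midline repulsion. Robo1 remains and keeps most axons out, which is why even robo2 nulls have a modest phenotype. If Ig1 were dispensable, homozygotes would resemble heterozygotes, with almost no crossing.

The same crossing could arise if the tagged cDNA were poorly expressed or the protein failed to reach axons. Retaining the promoter, signal sequence and first intron makes a major expression failure unlikely, although the deletion could affect trafficking. Either would still give a null-like result, so this affects the explanation more than the prediction. Anti-HA staining and a matching full-length knock-in would help distinguish these possibilities.

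The deleted receptor also retains Ig2, through which Robo2 can inhibit Robo1 and promote crossing. This could push crossing above the null level. However, that activity normally acts in a restricted, early setting, and a large excess would probably require stronger or broader expression than the native locus provides.

Homozygotes should therefore show ectopic crossing broadly similar to robo2 nulls, as a rough estimate in a fifth to a third of segments, against few or none in heterozygotes and far short of the nearly complete penetrance in robo1 nulls. Twelve embryos per genotype should reveal the difference from heterozygotes, but may not resolve a small difference from nulls scored alongside them.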